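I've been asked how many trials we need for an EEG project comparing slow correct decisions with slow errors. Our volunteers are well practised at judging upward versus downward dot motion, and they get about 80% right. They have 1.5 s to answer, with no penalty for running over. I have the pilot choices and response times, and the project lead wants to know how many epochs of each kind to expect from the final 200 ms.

I should budget for accuracy sliding to roughly 50% at 1.5 s, with hardly any timeouts. Practised people appear to accept ever weaker evidence as time runs out, even without penalties. My final 200 ms should therefore average only somewhat above chance, and easier dots probably won't rescue it. Simply cutting off a simulation with a constant evidence requirement would leave accuracy on a plateau and skew my split toward correct epochs. Labs disagree on how general this is, so first I'll count pilot omissions and fit the accuracy decline out to the deadline.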